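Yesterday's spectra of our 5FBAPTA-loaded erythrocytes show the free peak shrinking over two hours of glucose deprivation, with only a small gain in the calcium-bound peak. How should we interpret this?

Calcium uptake is probably greater than the bound peak suggests. ATP depletion slows the calcium pump, and in red cells some of the calcium complex appears to bind protein. This gives a broad peak about 7.3 ppm downfield of free indicator, invisible at 20 °C and easily missed in intact cells at 37 °C. I wouldn't convert these ratios to calcium yet.

First reintegrate with wide limits, including that region, and plot the sum over time, against a reference if present. Then wash early and late samples in calcium-free saline, freeze-thaw them and record at 37 °C, making sure baseline correction preserves the broad peak. From the free (F), bound (B) and protein-associated (P) areas, the bound fraction is (B + P)/(F + B + P).

P may hold roughly a third of the chelated calcium, but measure it yourself. If signal is still missing, consider these causes in order:

1. The lines have broadened. Deoxyhaemoglobin and methaemoglobin are paramagnetic, and the bound peak is easily lost in the baseline. Lower height with preserved area points to broadening. Compare early and late linewidths, and keep oxygenation constant next time.

2. The cells have settled. Depending on the tube geometry, this can carry indicator out of the coil. If gentle mixing restores the signal, resuspend between blocks or use a higher haematocrit.

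3. Indicator has escaped through leakage or haemolysis. Perfusion or washing would remove it, while in a closed tube with external calcium it would add to the bound peak and mimic a calcium rise. Check the supernatant for colour and fluorine.

4. Another metal has bound it. Depleted cells lose antioxidant protection and may release iron, whose complex lies far from the usual peaks. Widen the window to at least 40 ppm downfield to look for it.

For the repeat, split one loaded batch into samples with and without 10 mM glucose, plus a glucose-free sample with 1 mM EGTA and no added calcium. A gain in B + P that needs both starvation and external calcium, with no indicator in the supernatant, supports real influx. Similar losses in the fed cells point to handling or loading. Take fully relaxed spectra at the start and end, since unequal saturation can also distort the sum.

Measure ATP too if you can. Formaldehyde released during AM ester hydrolysis inhibits red cell glycolysis, so include 5 mM pyruvate during loading to avoid starting with depleted cells.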